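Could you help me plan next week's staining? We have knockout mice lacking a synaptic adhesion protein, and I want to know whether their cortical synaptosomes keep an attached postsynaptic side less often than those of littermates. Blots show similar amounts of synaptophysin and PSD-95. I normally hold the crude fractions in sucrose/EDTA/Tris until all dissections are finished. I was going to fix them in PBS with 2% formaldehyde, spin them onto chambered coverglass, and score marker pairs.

Change the fixative first. Formaldehyde makes synaptosomes in suspension adhere to each other, and a terminal stuck to an unrelated postsynaptic fragment would score as a pair. Lowering the concentration to 1%, chilling briefly and adding glycine will not prevent this. Use EGS, ethylene glycol bis(succinimidyl succinate), which makes stable bonds and can be quenched for good.

1. Prepare the glass beforehand. Rinse it in ethanol, treat it with 1% 3-aminopropyltriethoxysilane for 20 minutes at 60°C, wash three times in water, and dry it.
2. Process each fraction as soon as it is ready, using as few spins as possible. Waiting and pelleting aggregate even unfixed material, and your holding buffer protects only partly.
3. Resuspend in ice-cold PBS, since Tris would use up the EGS, and pass once through a 27-gauge needle.
4. Dissolve EGS freshly in dry DMSO at 45.6 mg/mL, which is 100 mM. Dilute it 1:50 to 1:40 into the sample, giving 2–2.5 mM, and wait 10 minutes.
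5. Add glycine, pH 7.0, to 50 mM and hold for 30 minutes at 4°C.
6. Let the sample stand in the chambers for one hour, then rinse twice with PBS. Skip your spin, because the positive coating holds the negative particles without any crosslinking.
7. Permeabilize for 10 minutes in 0.05% Triton X-100, block, and apply your validated antibodies.

Run three controls for each genotype. Compare brightfield sizes with unfixed material at equal density, since the advantage of EGS has only been described qualitatively. The distributions should match. Next, plate serial dilutions and work where the paired fraction no longer depends on loading. Finally, combine two differently dyed aliquots before processing and count particles carrying both dyes. Only this last control addresses aggregates that form regardless of fixation, and their frequency in this procedure is unknown. If they are common, improve handling before comparing genotypes.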